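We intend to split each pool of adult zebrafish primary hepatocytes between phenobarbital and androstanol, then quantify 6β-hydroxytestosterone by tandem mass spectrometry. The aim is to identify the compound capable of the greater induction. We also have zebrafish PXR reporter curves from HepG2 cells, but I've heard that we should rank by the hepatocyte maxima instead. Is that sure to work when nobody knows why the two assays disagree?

Yes, and the reason follows from what each assay measures.

The calibrated product peak, divided by incubation time and cell protein, gives a hydroxylation rate. Describe that rate at inducer concentration C with a simple saturating curve:

v = v₀ + A × C / (EC50 + C).

Here v₀ is the vehicle rate, A is the greatest increase, and EC50 is the concentration giving half that increase. Reporter light follows a separate curve with its own parameters. For these compounds the midpoints roughly agree between assays, but matching midpoints places no constraint on A. Indeed, phenobarbital peaks lower in the reporter and about twice as high as androstanol in hepatocytes.

As C grows, v approaches v₀ + A, the very quantity you want. Measuring it requires no explanation of the disagreement. It does require enough inducer. With an EC50 near 0.9 mM, this formula puts 100 μM phenobarbital at only a tenth of A.

So take phenobarbital to about 3 mM and androstanol to about 200 μM, expose for 48 hours with vehicle and viability controls, and rank the fitted maxima within each pool.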